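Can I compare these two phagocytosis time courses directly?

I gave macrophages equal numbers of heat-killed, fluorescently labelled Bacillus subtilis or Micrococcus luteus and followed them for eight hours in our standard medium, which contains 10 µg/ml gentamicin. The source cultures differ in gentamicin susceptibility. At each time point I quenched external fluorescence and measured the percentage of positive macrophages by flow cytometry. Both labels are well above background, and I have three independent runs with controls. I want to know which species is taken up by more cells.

Yes, you can use the standard comparison.

Eight hours in gentamicin would be a concern if you were recovering live bacteria and counting colonies. Macrophages swallow the drug along with the surrounding fluid, and it can then lower intracellular viability, especially in the more susceptible species. For that kind of experiment, you would wash it out after a brief kill and monitor the supernatant for regrowth.

Your bacteria were heat-killed before they met the cells, however. Gentamicin has nothing left to kill, and your signal does not depend on viability. The susceptibility of the source cultures has no bearing on the result, so keep your medium and your data.

Gate on single, live macrophages and set the positive threshold from your negative controls. Calculate 100 × positive macrophages / gated macrophages for each species at each time. Plot both curves and compare the species within each run, treating the three runs as your replicates. Describe the outcome as the percentage of macrophages containing labelled bacteria.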